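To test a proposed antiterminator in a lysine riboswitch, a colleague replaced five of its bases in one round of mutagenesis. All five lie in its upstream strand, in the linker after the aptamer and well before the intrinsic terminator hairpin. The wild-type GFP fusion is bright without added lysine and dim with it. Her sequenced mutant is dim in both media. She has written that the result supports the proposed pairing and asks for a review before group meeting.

Her reading is sound, and she can present it.

The thing to check in a multi-base antiterminator mutant is where the changes fall. Trouble arises when someone alters the strand shared with the terminator and keeps that hairpin paired by exchanging bases across its stem. A handful of such exchanges can weaken termination even though the stem remains complementary. Those designs call for adding changes singly and assaying each terminator without its aptamer.

Her five substitutions are all in the upstream linker. The terminator's stem, loop and U-tract have their native sequence, so there is no redesigned terminator to validate. Indeed, deleting the aptamer and upstream antiterminator strand would remove her mutations too, leaving exactly the same construct as the corresponding wild-type deletion. Comparing the two would teach her nothing.

The ordinary analysis is enough.

1. She should confirm from her sequencing that the promoter, ribosome binding site and GFP match the parent.
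2. She should compare replicate cultures at a similar growth stage, dividing fluorescence by cell density.
3. She should subtract the corresponding value for reporter-free cells grown in each medium.
4. She should plot both constructs with and without lysine, showing the replicate spread and the expression levels as well as their ratios. A ratio near one does not by itself distinguish always off from always on.

The model predicts that weakening the antiterminator lets the terminator form whether or not lysine is bound. Expression should therefore stay near the repressed wild-type level, and a mutant that is dim in both media fits that prediction.

The word "supports" is well chosen, since a block substitution tests the segment as a whole and does not establish each individual pair. I would add the positions of the five changes to her structure diagram and leave the conclusion as written.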